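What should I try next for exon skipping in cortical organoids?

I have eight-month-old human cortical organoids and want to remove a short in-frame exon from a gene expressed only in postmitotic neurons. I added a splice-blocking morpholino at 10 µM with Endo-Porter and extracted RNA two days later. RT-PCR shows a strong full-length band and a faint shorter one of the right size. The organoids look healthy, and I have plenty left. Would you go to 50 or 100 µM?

Stay at 10 µM, dose weekly, and measure out to at least four weeks. In mature retinal organoids, skipping that is barely visible at two days can build to roughly a third of transcripts a month after one dose, or over half with weekly dosing. Higher concentrations improve the early band, but expect toxicity from around 25 µM.

The suspected reason is that morpholinos are stable and nondividing cells don't dilute them, while tissue entry, endosomal escape and mRNA replacement may all be slow. The evidence is thin and comes from retina, so check it in your cortical tissue:

1. Set up single-dose and weekly arms, each with a matched control oligo. Log medium changes, since they remove available oligo.
2. Confirm that lactate dehydrogenase release stays near untreated levels.
3. Harvest weekly with age-matched controls, and calculate percent skipping as 100 × skipped / (skipped + full-length).
4. Verify by qPCR for the exon-containing transcript.

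If week four is highest, you haven't located the peak. Should you need more skipping, add weeks or doses before concentration.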